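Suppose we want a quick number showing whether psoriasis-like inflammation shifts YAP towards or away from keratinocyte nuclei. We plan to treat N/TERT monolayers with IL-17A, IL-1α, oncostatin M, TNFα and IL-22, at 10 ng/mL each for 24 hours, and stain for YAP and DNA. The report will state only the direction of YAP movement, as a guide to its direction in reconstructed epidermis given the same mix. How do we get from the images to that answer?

A fluorescence image arises when labelled antibody binds its target and the detector adds the emitted light to a background. Below saturation, a region's mean intensity is approximately I = kC + B, where C is the local YAP concentration, k combines staining and detection efficiency, and B is background.

1. Outline each nucleus using the DNA stain, and draw a ring of cytoplasm around it. Call their mean YAP intensities I_n and I_c.
2. Estimate B from the background of the images and subtract it. This leaves I_n − B ≈ kC_n and I_c − B ≈ kC_c.
3. Divide one by the other. Both regions share the same staining and exposure, so k cancels, giving R = (I_n − B)/(I_c − B) ≈ C_n/C_c. A cell that is simply brighter overall has the same R, whereas a cell that moves YAP into its nucleus has a higher one.
4. Average R over the cells in each culture, so that each independent culture contributes one value.
5. Calculate D = mean R in treated cultures − mean R in untreated cultures. A positive D means a shift towards the nucleus.

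The last step is to carry the sign of D from the monolayer to the tissue. That step fails for myosin light chain phosphorylation, which this mix raises in monolayers but lowers in reconstructed human epidermis. It would likewise be unsafe to treat D as a measure of myosin activity, since YAP enters nuclei in monolayers even while myosin is inhibited.

Here the report concerns only the direction of YAP movement. This mix increases nuclear YAP in both monolayers and reconstructed epidermis, and that agreement holds whatever makes their myosin responses differ.

Run the monolayers as planned, expect a positive D, and report it as a cytokine-driven shift of YAP into the nucleus.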